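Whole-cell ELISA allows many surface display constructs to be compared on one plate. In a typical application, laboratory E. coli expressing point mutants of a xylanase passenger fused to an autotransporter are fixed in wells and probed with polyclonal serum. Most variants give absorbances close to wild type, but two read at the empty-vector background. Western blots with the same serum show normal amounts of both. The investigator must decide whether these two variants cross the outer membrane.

Record both as "not detected by this antibody". A Western presents denatured protein, whereas the plate presents folded, fixed protein, on which even a polyclonal serum may recognize few epitopes. One substitution can apparently hide them all while leaving export and function intact. The decision therefore requires tests independent of those epitopes, all performed in one host strain.

1. Treat intact, unfixed cells with proteinase K, starting at 20 µg/mL and 10^9 cells/mL at 37°C. Choose a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Stop digestion and blot beside untreated cells. The original serum is suitable because the samples are now denatured. Loss of the band indicates exposure.
2. Insert a triple FLAG tag near the C terminus of wild-type and mutant passengers, away from the substitutions, and confirm unchanged expression. Co-stain intact cells for tag and passenger, including untagged and export-defective controls. Tag signal without serum signal indicates surface protein with hidden epitopes.
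3. If the passenger is normally shed, blot filtered, precipitated supernatant. Correctly cleaved protein without lysis supports export. An empty supernatant is uninformative for a passenger that stays attached.

Accept export when one test, or preferably two, shows exposure. Declare a defect only when the protein is expressed, resists shaving, lacks surface tag staining and is not released. Confirm that it is digested after permeabilization, since an altered fold may itself resist protease. Leave conflicts unresolved.

To investigate an exported but undetected variant, compare its limited proteolysis time course with wild type, blotting for the tag. Different fragments support altered conformation. Run any shed passenger on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting after release implicate the protein rather than masking by lipopolysaccharide.

Direct evidence for this effect is narrow, its mechanism is inferred and its frequency is unknown, so each variant needs testing.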